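A diatom researcher would assume that algae living on light have no use for bacterial broth. Yet Phaeodactylum grown on agar with a little LB gives more colonies when bacteria later deliver DNA to it, even at equal cell numbers. Possibly the organic nutrients change its physiology.

I've also been reading about C57BL/6J mice, which acquire a fear more easily after seeing others conditioned. Housing the watchers singly from the previous day is supposed to sharpen their interest, but weakens their learning, for reasons unknown. In both cases, what looks like mere upkeep helps to decide the result.

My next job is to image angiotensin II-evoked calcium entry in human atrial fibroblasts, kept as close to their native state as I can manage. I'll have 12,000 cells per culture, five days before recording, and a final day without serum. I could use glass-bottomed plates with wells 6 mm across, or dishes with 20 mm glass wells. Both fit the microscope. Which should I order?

I've been treating this as a choice of holder, but it also sets how the cells live for five days, as the agar and the cage do. Whatever state that produces will come with them to the microscope. The small wells give about 420 cells/mm² if everything attaches, and the dishes about 40.

Neither parallel tells me which is better. For that I need a particular fact: adult mouse cardiac fibroblasts grown sparsely on glass become myofibroblast-like in about five days, with weaker release and no measurable entry. The cause is unknown and human cells may differ, but with dishes I could wrongly decide that they lack entry.

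I'll order the plates and count attached nuclei, aiming above 300/mm². I'll also compare dense and sparse wells from one donor for entry and α-smooth muscle actin. If perfusion later forces me into dishes, I'll borrow the mouse method: 10,000 pre-plated cells in a 10 µL drop, kept humid and topped up after one to two hours.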